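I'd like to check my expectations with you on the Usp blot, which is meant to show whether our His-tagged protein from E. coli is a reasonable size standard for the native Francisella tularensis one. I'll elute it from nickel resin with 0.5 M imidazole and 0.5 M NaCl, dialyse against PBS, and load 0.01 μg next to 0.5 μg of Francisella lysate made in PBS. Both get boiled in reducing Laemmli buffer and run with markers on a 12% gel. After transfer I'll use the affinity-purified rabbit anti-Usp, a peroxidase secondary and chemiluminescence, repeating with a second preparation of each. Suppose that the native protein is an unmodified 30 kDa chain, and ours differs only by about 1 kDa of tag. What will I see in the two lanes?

You should see one main band in each lane at nearly the same height, with the native protein at about 30 kDa and yours at about 31 kDa. The tagged band will probably sit a touch higher, though the offset may be hard to make out.

On a 12% gel, 1 kDa in that region amounts to very roughly a millimetre on a mini-gel, which is comparable to the thickness of a chemiluminescent band. A His tag can slow a protein slightly more than its mass predicts, but the bands should still be close. Boiling in SDS with reducing agent removes differences in folding and oligomeric state, and you've assumed there are no modifications to separate them.

Could salt shift one lane against the other? Loading straight from 0.5 M NaCl and 0.5 M imidazole might distort a band. But you're dialysing into PBS and the lysate is also in PBS, so both start at roughly 150 mM salt before dilution into the same sample buffer. That leaves no meaningful mismatch, and 0.5 μg of lysate is far too little to overload a lane.

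The intensities needn't match. Your 10 ng should be readily detected, while the native band will be fainter unless Usp makes up about 2% or more of the lysate protein, so take a few exposures. Your recombinant protein should be a reasonable size standard.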